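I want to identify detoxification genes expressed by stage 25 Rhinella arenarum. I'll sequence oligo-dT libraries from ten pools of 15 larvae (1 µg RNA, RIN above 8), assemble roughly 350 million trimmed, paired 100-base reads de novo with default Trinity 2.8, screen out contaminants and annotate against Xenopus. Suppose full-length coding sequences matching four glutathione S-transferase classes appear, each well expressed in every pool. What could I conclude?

Let's see whether we have enough sequence for this claim. We have roughly 35 million reads per pool. A glutathione S-transferase transcript is about 1 kb, with a coding region near 650 to 750 bases. At even 20 reads per million, it gets about 700 reads per pool, or roughly 70-fold coverage, and ten times that overall. Trinity needs only tens-fold coverage, and its default normalisation trims the excess while retaining enough to assemble. A microgram of intact RNA is ample, and oligo-dT's 3′ bias matters little for such short messages.

Could assembly without a genome mislead us? It will fragment or miss rare transcripts, but that weakens claims of absence, and our claim rests on abundant, complete sequences. Misassembly is very unlikely to invent intact coding regions matching four distinct classes.

We also have 150 larvae contributing alleles, and similar paralogues could be merged or shuffled. That can happen within a class, where sequences may share long identical stretches. Different classes are generally too divergent to share the 25-base words Trinity joins, so the class assignments should hold.

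We can conclude that stage 25 R. arenarum larvae express genes from at least four glutathione S-transferase classes, consistently across the pools, and that we have good candidate sequences for primers and exposure studies. Exact gene counts and one-to-one Xenopus orthology would need further analysis, and enzyme activity or inducibility would need separate assays.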